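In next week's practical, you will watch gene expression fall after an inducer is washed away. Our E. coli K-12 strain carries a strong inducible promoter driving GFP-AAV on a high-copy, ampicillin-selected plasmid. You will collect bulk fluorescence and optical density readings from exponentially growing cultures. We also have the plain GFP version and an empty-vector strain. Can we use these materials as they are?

The light you measure comes from a pool of protein that synthesis fills and that growth and degradation drain. Ordinary GFP lingers after transcription stops. The AAV tag sends it to the ClpXP protease, so the signal follows a shutoff more promptly.

When would that get us into trouble? It happens when someone takes a tag that worked on a plasmid and uses it in a single chromosomal copy. The protein supply is then so small that AAV can remove all detectable signal. For that design you would start with the slower ASV, especially on mNeonGreen, which is sensitive enough to reach a half-life of roughly an hour with it.

Now look at our strain. It makes GFP from a high-copy plasmid, so the supply is ample, and this is the kind of construct on which the usual advice was based. We will keep AAV and proceed normally.

First, grow all three strains with selection and inducer, and confirm that both reporters are clearly brighter than the empty-vector cells.

Second, check turnover, because tag behavior varies from lab to lab. Take a portion of each culture and add chloramphenicol and spectinomycin, having confirmed sensitivity to both. Read every ten minutes for three hours. Subtract background and normalize to optical density. The time needed for the ratio of tagged to untagged signal to halve is your working half-life. You would repeat this if you extended the experiment into another growth phase.

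Third, wash the remaining cells and split them into warm medium with and without inducer. Follow both sets and apply the same corrections.

Finally, plot the signal without inducer relative to the signal with it. The tagged reporter should fall sooner than plain GFP. Remember that it still lags transcription, because existing messages and protein take time to clear.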